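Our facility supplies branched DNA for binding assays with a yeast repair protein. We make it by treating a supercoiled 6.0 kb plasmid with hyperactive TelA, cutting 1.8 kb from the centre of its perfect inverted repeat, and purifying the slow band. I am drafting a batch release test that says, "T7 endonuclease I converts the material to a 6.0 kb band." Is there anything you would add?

That criterion could fail good batches. Junctions prepared this way tend to yield separate arms even in mild digests, consistent with cuts in all four strands. Specify loss of the slow band with appearance of 1.8 and 4.2 kb fragments, and allow, without requiring, two-arm products at 3.6, 6.0 and 8.4 kb. Require that arms be absent from both undigested material and digested unreacted linear plasmid, which excludes telomere resolution products and cutting of the site. Because the evidence is qualitative and from one lab, set numerical limits from your own batches.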